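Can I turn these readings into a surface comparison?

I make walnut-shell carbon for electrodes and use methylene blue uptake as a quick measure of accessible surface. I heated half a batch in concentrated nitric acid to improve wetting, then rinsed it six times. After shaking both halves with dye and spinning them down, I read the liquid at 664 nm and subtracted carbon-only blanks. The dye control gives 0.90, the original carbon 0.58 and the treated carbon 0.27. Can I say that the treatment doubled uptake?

Best answer: Hold that claim until you have full spectra. Nitric-oxidized biochar can keep shedding brown fragments after many rinses, and these apparently bind dissolved dye, moving its band roughly 35 nm toward the red. Dye still in the liquid then gets counted as taken up. Your blank removes the fragments' color but leaves their effect on the dye. The evidence is narrow and may not extend to your carbon, so check directly.

Shake each carbon in dye-free buffer at your usual dose, pH and contact time, then centrifuge. Brown liquid is a warning. Scan this leachate, the test supernatant and the dye control. Subtract the leachate spectrum from the test spectrum and compare peak position and shape with the control. Adding known dye amounts to the leachate and comparing with buffer standards is a sensible, though unproven, extra check.

If shape and response match within replicate scatter, percent uptake is 100 × (C0 − Cf)/C0, using control and residual concentrations. If the band moves, report the shift and drop the comparison until you have a separately validated measurement, such as chromatography with spike recovery.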